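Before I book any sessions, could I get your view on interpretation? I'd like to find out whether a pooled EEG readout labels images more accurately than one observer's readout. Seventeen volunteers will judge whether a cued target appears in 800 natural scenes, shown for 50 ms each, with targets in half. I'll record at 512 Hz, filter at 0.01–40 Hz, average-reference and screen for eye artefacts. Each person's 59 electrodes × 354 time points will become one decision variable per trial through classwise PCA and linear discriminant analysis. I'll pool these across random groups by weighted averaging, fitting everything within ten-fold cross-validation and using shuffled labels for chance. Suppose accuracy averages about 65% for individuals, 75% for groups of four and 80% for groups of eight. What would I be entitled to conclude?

Let's start with what the electrodes see: voltages from visual processing, decisions and response preparation, plus noise. If none carried label information, we'd get about 50% on held-out trials however many people we pooled. With all fitting inside the folds, and each image held out for everyone together, extra features can't manufacture 80%.

Could the gain just come from having more electrodes? Neighbouring electrodes on one head share much of their signal and noise, whereas other heads supply more independent errors. Either way, collecting more measurements is how pooling works. We'd need a matched-data comparison only to claim that separate brains beat equally extensive recordings from one.

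Could residual eye movements or response preparation carry the label? Screening and 50 ms exposures limit the first, while the second could contribute. That affects which process we credit, but both arms use the same signals.

Now we check the sizes. Starting at 65%, independent Gaussian errors would predict roughly 78% for four people and 86% for eight. Our 75% and 80% fit sensibly below that, as we'd expect when everyone shares some difficult images.

So we could conclude that pooled EEG labels these images more accurately than the average individual's EEG, by about 10 points with four observers and 15 with eight, with diminishing returns per added person.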